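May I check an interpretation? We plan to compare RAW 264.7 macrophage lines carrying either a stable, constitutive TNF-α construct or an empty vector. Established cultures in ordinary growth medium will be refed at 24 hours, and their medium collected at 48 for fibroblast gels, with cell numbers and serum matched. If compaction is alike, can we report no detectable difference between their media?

Discarding one day's medium and testing the next raises the question of a missed early response. Transcripts held back by a protein-synthesis inhibitor, for instance, can catch up and look unaffected later. With freshly polarised macrophages, refeeding can remove the initial M1 cytokine burst and hide a difference in compaction.

That requires a trigger that sets off a passing response. Your lines receive no polarising stimulus, and the construct is expressed continuously, so the discarded day has no special status. Collect as planned, and if the gels match, report no detectable difference under these conditions, with its confidence interval.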